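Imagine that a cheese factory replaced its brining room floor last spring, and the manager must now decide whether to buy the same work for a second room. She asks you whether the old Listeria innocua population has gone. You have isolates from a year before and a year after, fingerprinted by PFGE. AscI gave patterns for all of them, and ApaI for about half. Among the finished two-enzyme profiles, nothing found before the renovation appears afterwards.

You cannot advise her yet. In L. innocua, an entire clone can cut well with AscI and give nothing usable with ApaI. Demand both profiles, and that clone vanishes from both years. The room's dominant resident could have survived, and your table would still show success.

So put the missing half back, and group everything by AscI pattern. Repeat each failed ApaI digest once, using a fresh plug and a control that ApaI is known to cut. If the control works, the plug cuts with AscI and ApaI fails again, write "ApaI non-typeable". That status, together with the AscI pattern, is the pulsotype. We have only limited evidence on how common such clones are, so see whether your own failures follow types or gel runs.

Now ask which types span the renovation. Mark matches resting on one enzyme, and sequence isolates from either side, because a shared failure does not establish identity. A confirmed match means that the strain survived or was brought back in. She needs to investigate which before paying for another floor.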